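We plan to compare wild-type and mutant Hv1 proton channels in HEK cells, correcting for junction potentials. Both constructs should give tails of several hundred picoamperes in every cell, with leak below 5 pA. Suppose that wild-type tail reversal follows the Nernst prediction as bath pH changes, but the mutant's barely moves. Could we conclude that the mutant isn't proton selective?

Electrode offsets between baths would be most people's concern, but you are correcting for junction potentials. Your plan does judge identity by one fixed expectation, which can exclude real but atypical cases. The protein claudin-23, for example, gets overlooked on blots when it runs far above its expected size, probably as an assembly.

For reversal to mislead in that way, the tails must be small enough for leak to compete. That happens in monocytic suppressor cells from tumors, where currents often below 100 pA call for leak-corrected ramps and other evidence of identity.

Your tails would dwarf the leak in every cell, so the reversal belongs to the channel. Yes, you could conclude that the mutant has lost proton selectivity. Use ordinary steps and tails, plot reversal against pH, and compare both slopes with 59 mV per unit.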